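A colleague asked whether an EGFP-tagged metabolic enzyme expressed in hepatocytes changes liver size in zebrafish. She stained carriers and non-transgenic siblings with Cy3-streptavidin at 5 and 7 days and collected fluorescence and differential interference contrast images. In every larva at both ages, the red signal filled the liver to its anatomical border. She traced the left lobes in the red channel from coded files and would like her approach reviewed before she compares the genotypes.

Images like these arise because streptavidin binds endogenous biotin, which is abundant in hepatocytes. The outline therefore depends on the state of the cells as well as the extent of the organ.

That becomes a problem when a perturbation removes staining from one group. Livers overexpressing UHRF1, for example, go dark in Cy3 between days 5 and 7 while remaining visible by EGFP. There, one traces carriers by EGFP and siblings by Cy3, having first checked agreement at an age when carriers show both.

Here, however, the stain reached the anatomical border in every larva, including the older carriers. No liver tissue is missing from her outlines, so her choice of Cy3 throughout is correct. Switching labels would add an assumption without improving the measurement.

She should go ahead with her tracings, which should exclude gut and yolk, and compare genotypes within each age, accounting for clutch. She can report the carrier-to-sibling ratio of projected left-lobe area with its confidence interval.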